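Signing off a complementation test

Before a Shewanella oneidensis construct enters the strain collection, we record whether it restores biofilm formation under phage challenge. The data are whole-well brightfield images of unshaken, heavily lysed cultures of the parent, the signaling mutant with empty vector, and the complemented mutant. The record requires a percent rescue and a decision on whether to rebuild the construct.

Percent rescue is 100 × (complemented − mutant) / (parent − mutant). Counting all dark material can shrink or reverse that denominator, because lysed, matrix-deficient cultures may form big aggregates that the parent does not.

1. Include a matrix synthesis knockout, with and without phage, for the full experiment. Its infected wells define false biofilm, which blanks cannot do.
2. Outline objects using one threshold and follow their areas over time. Aggregation is documented for only one host and phage, so see whether the knockout shows it.
3. If its aggregates exceed mature parental colonies in area, place an upper limit between them for all strains. Otherwise, if aggregates overlap in size or biofilms are confluent, use matrix labeling, since size cannot separate them.
4. Validate on untouched wells. The infected knockout should read almost zero, while fused colonies and small, partly rescued ones must still count.
5. Calculate rescue from inverted intensity summed over accepted objects, and repeat at neighboring limits to test stability. Record aggregates separately.
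6. Require agreement from a matrix reporter before signing, because the filter was tuned against matrix-deficient cells.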